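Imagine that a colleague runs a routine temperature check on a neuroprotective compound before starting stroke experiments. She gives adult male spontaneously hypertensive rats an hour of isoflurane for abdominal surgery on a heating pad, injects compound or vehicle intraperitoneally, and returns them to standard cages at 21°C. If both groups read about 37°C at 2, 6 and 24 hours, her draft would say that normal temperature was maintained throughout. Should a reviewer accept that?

The claim goes beyond her readings. Despite the pad, such rats can cool by 2–3°C within about an hour of waking in unwarmed cages, even with vehicle alone. Her first check could miss the lowest point in both groups. This matters for the stroke work because cooling protects the brain, and she cannot count on stroke fever to compensate, since the effect of stroke on the dip isn't established. She should withdraw the sentence and repeat the check, housing each rat half over a 37°C mat for six hours and measuring core temperature from waking.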